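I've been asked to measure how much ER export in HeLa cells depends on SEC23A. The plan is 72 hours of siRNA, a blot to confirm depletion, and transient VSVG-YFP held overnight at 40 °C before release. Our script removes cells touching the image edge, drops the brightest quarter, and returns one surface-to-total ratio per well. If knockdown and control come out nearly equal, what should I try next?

My first impulse would be more siRNA. But I would be declaring a component unnecessary after watching only cells that have an easy job. Under generous conditions, a system can often manage without something that it otherwise needs. I remember that a mould lacking the regulator LaeA still makes certain compounds on rich agar, possibly by another route, although it needs LaeA to make them on leaner agar.

My rich agar is a light cargo load. The script throws away the cells that push export hardest, so I would underestimate the dependence and might call SEC23A dispensable.

This knockdown costs low-to-medium expressers about 10% of their transport and high expressers about 30%, probably because SEC23B can carry only so much alone. Simply putting the bright cells back into one average would still blur that.

So I'll remove the brightness cap, check that the exposures don't saturate, and split cells into three expression classes. I'll start with the top fifth of controls as high, fixing the boundaries before comparing conditions. With at least 50 cells per class, condition and replicate, I'll report each class's inhibition separately. If bright cells are scarce, I'll image more or raise expression before accepting a negative.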